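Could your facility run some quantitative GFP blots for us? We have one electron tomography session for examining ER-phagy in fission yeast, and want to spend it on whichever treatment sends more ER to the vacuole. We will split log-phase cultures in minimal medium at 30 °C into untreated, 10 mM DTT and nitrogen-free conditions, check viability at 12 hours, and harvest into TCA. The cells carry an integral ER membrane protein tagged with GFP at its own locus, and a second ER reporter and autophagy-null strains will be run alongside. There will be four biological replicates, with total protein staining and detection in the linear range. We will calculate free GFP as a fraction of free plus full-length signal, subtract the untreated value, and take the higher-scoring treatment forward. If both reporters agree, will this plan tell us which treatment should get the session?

Much of what could spoil these blots is already covered. TCA stops proteolysis during extraction, linear detection makes the bands comparable, and the viability check would expose a dying culture. The null strains will show whether free GFP requires autophagy, and the second reporter guards against one protein being an unrepresentative passenger.

Your score, though, counts ER as delivered only once the vacuole has digested the reporter, and only while the released GFP survives. Will those steps run equally well in both treatments? Nitrogen starvation increases the vacuole's proteolytic capacity. DTT disrupts disulfide formation in the ER, where newly made vacuolar proteases must fold, so twelve hours of it could leave a living cell with sluggish vacuoles. Reporter that had arrived but remained intact would then run in the full-length band and be counted as undelivered.

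Suppose DTT sends 40 percent of the reporter to the vacuole but only half is cleaved, while starvation sends 30 percent and all is cleaved. You would score 20 against 30 and choose the wrong treatment. Both reporters depend on the same proteases, so they would agree, and four replicates would only make the error look convincing. The nulls deliver essentially nothing to digest, and subtracting the same untreated value cannot change the order. You might even reject the better tomography specimen, since slow digestion preserves membranes inside the vacuole.

I can't tell whether the effect is large enough to reverse your ranking, but with only one session it merits a check that does not require cleavage. At harvest, image an aliquot of each culture, including the nulls, with a vacuolar marker, and measure the share of cellular GFP inside vacuoles. Collapse the pH gradient just beforehand, because acidity dims GFP.

We'll gladly run the blots, but agreement between reporters won't settle the choice. Book their winner if the imaging supports it. If DTT cells hold clearly more of their GFP in vacuoles despite a lower blot score, give DTT the session.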